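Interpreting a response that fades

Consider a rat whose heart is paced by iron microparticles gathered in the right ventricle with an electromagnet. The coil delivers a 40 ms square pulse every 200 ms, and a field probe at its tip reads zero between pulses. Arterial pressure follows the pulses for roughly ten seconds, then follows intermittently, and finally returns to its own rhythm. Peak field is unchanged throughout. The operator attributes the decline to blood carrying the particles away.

This reading is reasonable. A waveform becomes suspect when a lingering field or a short pause keeps particles against the wall, which apparently prevents the repeated impacts that excite it. Here the probe shows complete release during long pauses, and the initial capture confirms that the pulses work. Washout is therefore the likely cause, and fading within seconds is expected in rats. Keep the waveform and report the captured interval. Because pressure gives only indirect evidence of particle loss, confirm it by comparing unwashed cryosections from hearts frozen before and after pacing, with a magnet in place.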